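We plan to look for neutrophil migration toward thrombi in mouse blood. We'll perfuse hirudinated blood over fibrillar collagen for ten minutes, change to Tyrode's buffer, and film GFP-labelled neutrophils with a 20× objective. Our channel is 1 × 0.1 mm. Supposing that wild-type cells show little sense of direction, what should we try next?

Look first at how your movie begins only after the target has lost its supplies. A structure that signals while it's being built can fall silent when building ends, although it looks unchanged.

Growing thrombi probably release attractants that trail downstream, and your buffer brings no platelets to sustain that growth. Human neutrophils slow down and lose their upstream preference when blood is washed out or flow stops. I suspect that yours would too, and you might wrongly decide that mice lack the response.

So try filming with whole blood still running. Borrow the human setting of 100 s⁻¹, which in your channel means 10 µL/min, and load 0.3 mL plus dead volume. Allow ten minutes for thrombi to form, then record for twenty as they keep growing. Run a washed channel alongside. If mouse cells behave like ours, the upstream bias should appear only under continuing blood flow.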